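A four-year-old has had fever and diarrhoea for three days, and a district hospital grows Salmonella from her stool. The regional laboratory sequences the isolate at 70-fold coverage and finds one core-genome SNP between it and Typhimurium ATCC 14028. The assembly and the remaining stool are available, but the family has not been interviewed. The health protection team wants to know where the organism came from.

Consider how each possible history would generate that distance.

If a control culture contaminated her plate, the isolate would resemble the hospital's stock, and stocks commonly differ by a few SNPs. If a relative brought the strain home from a laboratory, the distance would be similarly small. If she caught a descendant circulating in food or animals, it could again be zero or a few, possibly because escaped populations die out before changing much.

All three histories can produce one SNP, so we need observations on which they disagree.

Contamination requires an opportunity, so check both laboratories' control strains and handling dates. Infection puts the organism in the child, so culture fresh stool elsewhere. Laboratory exposure requires a route, so ask about household occupations alongside food and animals. Circulation predicts matching isolates from laboratories without the strain, so verify those with submitters. Finally, history can alter accessory DNA: engineered markers indicate laboratory origin, and new natural plasmids or prophages favour time outside, though most genomes have neither.

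She remains a provisional case, source unresolved, unless independent evidence indicates contamination.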